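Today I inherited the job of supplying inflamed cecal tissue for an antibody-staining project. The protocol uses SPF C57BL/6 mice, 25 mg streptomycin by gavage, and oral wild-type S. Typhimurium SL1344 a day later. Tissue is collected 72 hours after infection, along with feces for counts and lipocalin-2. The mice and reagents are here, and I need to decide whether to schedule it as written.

Streptomycin would worry me if I needed day-one colitis from an SPI-2 mutant, because SPF mice can then be well colonized yet scarcely inflamed. That is when ampicillin helps most, given a resistant strain.

Here the bacteria are wild type and the harvest is at three days. With wild-type Salmonella, the gap between the drugs is already closing by 24 hours, so that early delay has no bearing on my tissue. I will keep streptomycin, schedule the work as written, and do the routine counts, lipocalin-2 and histology.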